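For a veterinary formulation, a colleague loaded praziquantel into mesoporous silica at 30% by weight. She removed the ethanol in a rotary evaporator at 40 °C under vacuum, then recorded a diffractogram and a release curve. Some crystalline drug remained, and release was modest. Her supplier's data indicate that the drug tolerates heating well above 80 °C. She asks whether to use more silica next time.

She should try hotter evaporation first. With fenofibrate, cool evaporation can leave crystals and slow release, probably because the drug precipitates before adsorption. She should boil off the ethanol at atmospheric pressure, about 78 °C, with the system vented, and only afterward dry below 10 mbar for 30 minutes.

The benefit is unproven for praziquantel, so she should compare hot and cool batches by non-sink dissolution. She can calculate f2 = 50 log10[100/√(1 + D)], where D is the mean squared difference in percent released across time points. Values below 50 indicate different profiles.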